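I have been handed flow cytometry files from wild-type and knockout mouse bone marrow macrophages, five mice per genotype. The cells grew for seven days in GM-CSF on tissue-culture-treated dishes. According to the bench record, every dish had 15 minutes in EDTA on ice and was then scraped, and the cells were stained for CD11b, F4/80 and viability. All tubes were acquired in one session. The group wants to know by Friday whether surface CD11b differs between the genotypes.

Before comparing brightness, I want to know how these cells left the plastic. GM-CSF macrophages grip treated dishes so firmly that people often leave them in Accutase at 37°C. That can lower CD11b staining, probably by proteolysis, and the two genotypes need not lose the same amount. Had that happened, I would ask for a new harvest with ten minutes of room-temperature digestion and gentle scraping.

The record shows only cold EDTA and a scraper. No protease was added, so there is no digestion loss to investigate, and I can analyze these files in the ordinary way.

I will exclude debris, doublets and dead cells, then apply the same macrophage gate throughout. Some death is expected with this harvest, so I will look over viability and subset proportions as I gate. Next I will export the median CD11b intensity for each mouse and compare the genotypes with Welch's t-test on the log values. Friday's report will show the individual mice and the fold difference with its confidence interval.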